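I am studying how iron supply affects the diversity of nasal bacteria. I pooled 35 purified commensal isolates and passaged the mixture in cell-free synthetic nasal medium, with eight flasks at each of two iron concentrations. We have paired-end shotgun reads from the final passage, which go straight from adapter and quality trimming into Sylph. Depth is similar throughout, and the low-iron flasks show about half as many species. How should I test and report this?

You can compare the counts directly. Richness in nasal metagenomes needs extra care when the libraries are full of human DNA and have been cleaned by alignment to a human genome. Stringent local alignment can then make many rare species disappear from the profile. Your communities came from purified isolates in cell-free medium, and the reads never pass through a host filter. There is no filter effect to measure and no reason to add that step.

Treat each flask as one replicate, keeping the Sylph database and settings fixed. Confirm that the database represents all 35 isolates, and inspect your blanks for contamination. Plot the species count for every flask, estimate the mean difference between iron levels with a confidence interval, and test it by permuting the treatment labels among flasks. Add Shannon diversity and a table showing which species were detected in each flask.

If the difference holds, report that low iron reduced detectable richness. As usual, an undetected isolate may still persist below your detection limit.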